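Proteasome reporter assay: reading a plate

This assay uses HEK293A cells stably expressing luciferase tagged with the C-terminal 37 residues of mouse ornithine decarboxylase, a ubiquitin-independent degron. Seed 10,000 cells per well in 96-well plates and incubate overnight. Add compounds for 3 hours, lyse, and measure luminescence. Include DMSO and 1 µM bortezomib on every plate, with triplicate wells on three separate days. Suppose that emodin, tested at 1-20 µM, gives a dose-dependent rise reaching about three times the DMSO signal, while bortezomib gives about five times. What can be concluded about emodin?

What I am measuring is active luciferase in a lysate, which depends on synthesis, degradation and anything affecting the light reaction. If bortezomib blocks degradation almost completely, a fivefold rise in three hours implies a reporter half-life of roughly 30 minutes. On that rough model, a threefold rise needs degradation to slow by about three quarters, or synthesis to triple.

Could emodin produce this with the proteasome untouched? I first consider the optics. Emodin is coloured and fluorescent, but a luminometer supplies no excitation light, and absorption or enzyme inhibition would lower the signal. Those effects could hide part of a rise but would not create one.

The more serious possibility is that emodin binds and stabilises luciferase, as some flat aromatic inhibitors do. Here it would have to occupy most of the reporter inside cells, protect it against active unfolding from a dedicated degron, and then let go in the assay reagent. That is possible, but it asks more than protecting ordinary luciferase from slow denaturation overnight, and nothing on this plate points to it. I also doubt increased synthesis, since tripling output from a constitutive construct so quickly would be unusual. Cell number cannot triple in that time, and toxicity would tend to lower the reading. If emodin did nothing to turnover, I would expect a flat or falling curve.

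I therefore read emodin as a credible hit that most likely slows proteasomal degradation of the reporter in a dose-dependent way, with a smaller effect than 1 µM bortezomib. Because the degron bypasses ubiquitin, blocked ubiquitination would not readily explain it. The plate does not establish direct binding to the proteasome or a percentage inhibition. Before claiming a mechanism, I would confirm with degron-free luciferase, accumulation of an endogenous substrate and a proteasome peptidase assay.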